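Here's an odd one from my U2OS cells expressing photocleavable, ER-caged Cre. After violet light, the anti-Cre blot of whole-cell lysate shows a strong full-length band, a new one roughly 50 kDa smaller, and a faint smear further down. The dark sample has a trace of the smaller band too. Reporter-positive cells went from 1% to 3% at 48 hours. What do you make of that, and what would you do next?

My best bet is that light is cleaving the protein, but too little Cre is being fully freed. Check your plasmid map: if it has PhoCl and ER on both sides, a 50 kDa loss roughly fits removal of one arm, leaving Cre caged by the other. Free Cre would run near 40 kDa, or about 65 kDa with a PhoCl barrel still attached. The trace in the dark probably reflects background cleavage or breakage during boiling, and the faint smear is probably degradation.

These are the causes I'd consider, likeliest first.

1. The light dose is too low. The strong full-length band supports this, and if 20% of sites are cut independently, only 4% of molecules lose both arms. Measure power at the sample and increase the exposure, using phenol red-free medium.
2. The layout is limiting. Cre caged on both sides can photoconvert yet fail to recombine, particularly in stable, inducible lines. Needing two cuts may be why, though an N-terminally shortened Cre could also contribute. Cre-PhoCl-ERT2-ERT2, made with full-length Cre, loses both anchors in one cut.
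3. The fragments separate poorly. SDS pulls apart pieces that remain associated in cells, so a blot can overstate release. A version built with PhoCl2c should help.
4. The reporter is limiting. Some cells may lack it or have silenced it, in which case you need to re-sort or choose another clone.

Next, I'd run one plate with a dark control, your present exposure, and three and ten times that dose, plus a well given 1 µM 4-hydroxytamoxifen and another transfected with plain Cre. Check the loss of green PhoCl fluorescence immediately, blot at about an hour, and score viability at 48 to 72 hours and the reporter at five to six days. Use protease inhibitors and heat the samples at 70 °C.

If plain Cre fails, fix the reporter. If plain Cre works but tamoxifen doesn't, look at the fusion's sequence and layout and how many cells express it. If tamoxifen works, the problem is light or release, and more recombination at higher doses settles it in favour of light. Should cleavage become extensive without switching, or the cells suffer first, rebuild a flanked construct in the single-cut layout, keeping expression low and brief to limit leak. Otherwise, try PhoCl2c or move to a blue-light split Cre such as PA-Cre.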